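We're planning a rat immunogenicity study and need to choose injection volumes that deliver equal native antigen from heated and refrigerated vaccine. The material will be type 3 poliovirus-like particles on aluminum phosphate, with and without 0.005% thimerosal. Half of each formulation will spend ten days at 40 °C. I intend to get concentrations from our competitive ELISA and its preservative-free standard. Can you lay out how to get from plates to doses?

Check the assay for thimerosal interference before calculating any volumes. In this formulation, thimerosal lowers the maximum optical density (OD) and changes the slope without heating. Low OD is interpreted as abundant antigen, so your standard might lead you to underdose the preserved groups.

1. On one plate, run antibody with dilutions of antigen-free placebo and of unheated vaccine at 100% and 50% of nominal antigen. Prepare each with and without full-strength thimerosal.
2. Compare plateaus and slopes, and calculate recovery against references with and without preservative. Depressed placebo signal demonstrates interference. If only wells with antigen change, investigate sample damage. Keep the common standard if placebo is unchanged and the unheated curves coincide.
3. For interference, try the preserved vaccine stored at 4 °C as the reference for its heated counterpart, diluting them side by side. Give the preservative-free arm its own reference in that run.
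4. Fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Hold bottom, top and slope constant for samples of that formulation.
5. Require 80–120% recovery of the known samples, with a relative standard deviation no greater than 20%. If that fails, try removing thimerosal or bringing every well to the same concentration, then recheck.
6. Calculate percent remaining as 100 × reference EC50/sample EC50. Multiply the refrigerated group's injection volume by 100/percent remaining to get the heated group's volume. Larger volumes also carry more adjuvant, so balance that between groups.

These volumes match doses within a formulation. Each reference counts as 100% regardless of damage it has suffered, including decay in storage, and comparing the two references reveals that damage only once interference is gone. Set the within-formulation doses when recovery passes, and hold off on matching preserved to unpreserved doses until you have removed any interference.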